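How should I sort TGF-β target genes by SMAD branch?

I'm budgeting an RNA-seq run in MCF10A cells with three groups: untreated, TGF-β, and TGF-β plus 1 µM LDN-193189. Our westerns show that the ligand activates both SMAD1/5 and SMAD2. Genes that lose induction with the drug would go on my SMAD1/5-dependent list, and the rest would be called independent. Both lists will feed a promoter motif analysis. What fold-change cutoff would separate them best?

No cutoff will separate them reliably until you change the third group. That LDN-193189 dose eliminates BMP-induced SMAD1/5 phosphorylation but only part of what TGF-β induces. Genes that need just a little signal could land on your independent list and muddy the motifs.

Use 1 µM LDN-193189 together with 0.125–0.25 µM SB-431542. The leftover phosphorylation may come from TGFBR1 acting on SMAD1/5 recruited by inhibited ACVR1. That mechanism is unproven, but a small dose of the TGFBR1 inhibitor removes the residue with little effect on SMAD2. The standard 10 µM would silence both branches.

The window is known for only a few lines, so titrate before sequencing. Blot at the peak, roughly one hour, and calculate (inhibited − unstimulated) / (TGF-β alone − unstimulated) from normalized intensities. Pick the lowest dose giving approximately zero for phospho-SMAD1/5 and close to one for phospho-SMAD2. By qPCR, ID1 and ID3 induction should collapse while JUNB holds.

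Build your lists from that treatment, and confirm key genes in SMAD1/SMAD5 double knockouts if possible.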